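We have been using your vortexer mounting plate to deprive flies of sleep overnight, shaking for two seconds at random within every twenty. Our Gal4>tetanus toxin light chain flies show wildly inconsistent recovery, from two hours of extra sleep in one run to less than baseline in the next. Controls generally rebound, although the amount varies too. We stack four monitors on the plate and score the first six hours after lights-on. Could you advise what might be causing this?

My best bet is that the flies are losing different amounts of sleep in each run, since your controls vary too. I would check these in order:

1. Shaking may be uneven. Force varies with stack height, load and clamp tightness. Use two firmly secured monitors, keep the speed and load constant, and mix genotypes within each. Check by video late in the night, because shaking can push sleeping flies through the beam.
2. The toxin flies may have less sleep to lose, or be harmed by shaking. Compare each fly with its own baseline over the same hours, express recovery as a percentage of sleep lost, and keep those losing at least 90%. Check climbing afterwards, and exclude flies that die within the next day.
3. Six hours may miss delayed recovery, and high baseline sleep leaves little room for rebound. Plot cumulative recovery over 24 hours, stop shaking exactly at lights-on, and match age, sex and mating status.

The quickest test is to replot your existing runs by stack position and sleep lost. Include unshaken siblings on a separate shelf next time to reveal baseline drift.

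If controls become consistent but the toxin flies still vary, compare them with inactive toxin controls in the same background, and restrict expression to adults with temperature-sensitive Gal80. A weak rebound could be your real phenotype.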